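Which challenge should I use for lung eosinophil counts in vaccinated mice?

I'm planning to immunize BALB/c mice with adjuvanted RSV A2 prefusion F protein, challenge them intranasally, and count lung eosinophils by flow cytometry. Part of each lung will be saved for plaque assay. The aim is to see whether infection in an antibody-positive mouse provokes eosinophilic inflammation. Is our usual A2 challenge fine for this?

Your counts will reflect both immune priming and how much infection takes hold. Seropositive BALB/c mice seldom have lung breakthrough after standard A2 challenge, so low eosinophils could describe protected mice while leaving your question unanswered.

I wouldn't begin by adding virus. In Ad26-vaccinated cotton rats, ten times more A2 yields hardly any breakthrough and tends to increase alveolitis. What succeeds there is a marginal vaccine dose plus RSV B Wash 18537. For mice given protein, that is only a lead worth testing.

Using one lot, find a dose that leaves a minority seronegative. Check sera, randomize mice to 10⁵ pfu of either strain, and include mock-vaccinated mice to verify that both infect. Plaque the lungs on day 5.

Later, report eosinophils separately by antibody and infection status, including protected mice and a formalin-inactivated RSV control.

Run that pilot first. Keep A2 if seropositive mice are frequently culture-positive, and take B Wash if it alone achieves this, sizing groups from the proportion you get.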